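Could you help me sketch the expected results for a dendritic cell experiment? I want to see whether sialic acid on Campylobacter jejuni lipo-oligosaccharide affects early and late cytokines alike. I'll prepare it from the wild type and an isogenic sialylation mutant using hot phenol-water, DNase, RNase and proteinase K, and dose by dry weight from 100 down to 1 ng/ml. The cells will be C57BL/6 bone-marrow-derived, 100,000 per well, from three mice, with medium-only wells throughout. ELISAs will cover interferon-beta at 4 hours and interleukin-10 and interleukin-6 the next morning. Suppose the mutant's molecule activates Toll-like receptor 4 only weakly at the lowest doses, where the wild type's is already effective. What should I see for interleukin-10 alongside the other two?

Hot phenol-water extraction was developed for smooth enterobacterial lipopolysaccharide and relies on the sugars carrying the molecule into water. Short-chain forms can partly remain in the phenol, but C. jejuni lipo-oligosaccharide is recoverable from the aqueous phase, and dosing by weight corrects for yield. Losing sialic acid changes molecular mass by roughly a tenth, which is negligible across a hundredfold titration.

Residual lipopeptides could survive proteinase K and induce interleukin-10 through Toll-like receptor 2. To erase the difference, however, they would have to rival the wild-type stimulus as trace components of a 1 ng/ml preparation. That is unlikely after this purification, and isogenic strains should carry similar contaminants. Any contribution would matter mainly at the highest dose.

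Interleukin-10 should therefore follow the other two cytokines, being lower with the mutant at low doses, alongside lower 4-hour interferon-beta and overnight interleukin-6. All three depend on Toll-like receptor 4 signalling, and early interferon-beta helps sustain interleukin-10 production. The mutant curves should shift toward higher doses, with the gaps narrowing toward 100 ng/ml if responses saturate, while medium-only wells stay near baseline. Fold differences need not match, and interleukin-10 may fall below detection at the lowest mutant dose while interleukin-6 remains measurable.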